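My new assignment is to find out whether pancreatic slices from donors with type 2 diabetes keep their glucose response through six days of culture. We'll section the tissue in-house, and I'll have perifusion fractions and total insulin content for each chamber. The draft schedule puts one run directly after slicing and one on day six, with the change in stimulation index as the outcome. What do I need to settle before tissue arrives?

The first run falls on cutting day, and that catches my eye. Nondiabetic human slices have a lower index then than after 24 hours of rest, which makes subsequent cultures look better. The benefit of resting isn't established for diabetic tissue, but I should check for it. Otherwise I might blame a low starting value entirely on diabetes and credit culture with repairing it.

For the first several donors, I'll divide consecutive slices between an immediate run and a run 24 hours later, with matched washout and replicate chambers. I'll examine both the index and secretion as a fraction of insulin content, and report absolute basal and stimulated release too. That can tell me whether resting matters here, though it can't tell me why.

Close agreement on both measures would justify the draft schedule, whereas noisy results would justify nothing. If responses fade overnight, I'll review our culture conditions. If the index or the rise above basal improves, each donor's rested value becomes the reference for day six. I'll request enough tissue for both early runs.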